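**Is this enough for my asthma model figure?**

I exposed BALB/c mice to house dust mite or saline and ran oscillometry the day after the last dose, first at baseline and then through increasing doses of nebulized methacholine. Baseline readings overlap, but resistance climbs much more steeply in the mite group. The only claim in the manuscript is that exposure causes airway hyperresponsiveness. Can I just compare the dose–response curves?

Yes. Overlapping baselines cause trouble when someone takes them to mean that compliance is normal, because oscillometry can miss a loss of roughly a third that appears on full inflation from degassed lungs. Your claim concerns the response to methacholine, which your protocol measures directly and a degassed loop does not.

Summarize resistance the same way at every dose, then fit a repeated-measures model with exposure, dose and their interaction, accounting for mouse. Show the curves with confidence intervals, and label the baseline values as oscillometric.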